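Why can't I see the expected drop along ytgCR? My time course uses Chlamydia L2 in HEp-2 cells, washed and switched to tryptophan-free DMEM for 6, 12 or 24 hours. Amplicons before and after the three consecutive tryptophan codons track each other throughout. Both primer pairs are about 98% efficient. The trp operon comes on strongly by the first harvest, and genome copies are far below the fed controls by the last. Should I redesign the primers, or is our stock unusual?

Change the treatment before suspecting either. Your pattern is compatible with a normal stock: medium withdrawal can turn trpRBA up roughly 100-fold and halt growth without making ytgCR polar. Those readouts cannot tell you that starvation was deep enough. The host may supply enough tryptophan to keep ribosomes moving, although this is unmeasured and the evidence comparing treatments is slim.

You can check with four arms: fed, dropout plus vehicle, dropout plus 120 µM indolmycin, and interferon-gamma. For indolmycin, borrow the HeLa schedule of 8 to 28 hours after infection. For interferon-gamma, 0.5 ng/mL is a reasonable HEp-2 starting dose, but titrate both amount and timing.

Add ytgA and ytgD assays as an independent polarity control. You want their D:A ratio to decrease from the fed value, which is already about one-fifth or less. Then compare 2^(Ct5′ − Ct3′) for ytgCR across arms, checking that similarly spaced groEL_1 amplicons stay level.

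Until then, describe your time course as showing no detectable polarity with medium withdrawal alone.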